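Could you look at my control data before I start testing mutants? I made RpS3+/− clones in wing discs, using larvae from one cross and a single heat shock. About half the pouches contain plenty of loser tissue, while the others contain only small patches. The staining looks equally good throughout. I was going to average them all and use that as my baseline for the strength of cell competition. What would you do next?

Your low group is probably male. Minute cells cover far less pouch in males, although border apoptosis is not detectably different, so your average would track the sex ratio. The evidence comes from one laboratory, so confirm this with sexed siblings from one vial. Autosomal FLP will not close the gap, and neutral clones lack it, which argues against uneven induction. Compare each mutant's coverage only with same-sex controls heat-shocked alongside it. To assess competitive killing, take full-depth stacks and separately score the apoptotic fraction of losers within 8 µm of winners.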